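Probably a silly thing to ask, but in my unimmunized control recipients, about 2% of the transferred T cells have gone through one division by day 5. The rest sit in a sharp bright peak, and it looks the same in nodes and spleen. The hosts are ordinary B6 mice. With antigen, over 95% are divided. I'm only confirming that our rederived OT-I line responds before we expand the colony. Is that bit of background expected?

Yes, that is normal background. A sharp undivided peak without antigen and over 95% divided with it is just what a working OT-I line should give, so go ahead and expand the colony.

A few OT-I cells divide slowly even in a full lymphoid compartment, in response to self peptide and cytokines such as IL-7 and IL-15, particularly the small CD44-high fraction present in most donors. Stray antigen would usually drive several rounds of division, and your controls show nothing like that. There is no need to repeat the experiment.

A few things are useful as you set up the breeders:

- Check them with a drop of blood stained for CD8, Vα2 and Vβ5. The great majority of CD8 cells should carry both chains.
- Confirm the congenic marker and Rag status, if your line carries them, since rederivation with wild-type partners can leave these heterozygous.
- Save these plots with the cell number and antigen dose, as a reference for later generations.

For future experiments, keep using an unimmunized recipient to set the undivided gate. If you ever need a strictly naive starting population, use young donors and purify the CD44-low cells, but for routine proliferation assays your current preparation is fine.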